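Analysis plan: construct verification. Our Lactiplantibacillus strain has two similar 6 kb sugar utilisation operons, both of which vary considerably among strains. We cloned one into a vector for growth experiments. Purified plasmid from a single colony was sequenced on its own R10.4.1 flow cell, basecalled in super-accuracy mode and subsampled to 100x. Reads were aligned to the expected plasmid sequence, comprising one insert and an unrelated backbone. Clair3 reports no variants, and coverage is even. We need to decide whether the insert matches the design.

We will accept the insert as matching the design, subject to routine quality checks.

An empty call set can mislead when a long sequence occurs twice and also differs from the reference at many closely spaced sites. Reads can then align to the wrong copy and dilute real alleles until the caller passes over them, all at normal depth. That requires a second copy to supply or attract reads. Here the sequenced plasmid and its reference each contain one operon. The related operon stayed behind in the donor's chromosome, so the ordinary interpretation applies.

Verification will follow our usual practice:

1. Confirm that the reference file is the current design and that the Clair3 model matches the basecaller.
2. Confirm that calling completed across the whole plasmid, and that the alignments cover the insert and both junctions without large gaps or clusters of clipped reads.
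3. Record the insert as matching the expected sequence, and archive the reads.

No second caller or additional sequencing is planned. The clone will then proceed to growth experiments.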